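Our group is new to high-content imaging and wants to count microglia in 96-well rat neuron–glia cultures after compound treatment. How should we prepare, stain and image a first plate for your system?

I'd start with a fixed plate stained with Hoechst and anti-Iba1, imaged at 10x. I don't know which instrument you'll use, but this suits most high-content imagers. Confirm that yours supports the plate and filters.

1. Coat a black, optical-bottom plate with poly-D-lysine at 50 µg/mL and rinse well. Seed about 50,000 cells per well in 100 µL of your usual medium, and grow for 7 to 14 days. Serum-free medium and antimitotics can leave very few microglia. Use the inner 60 wells and fill the rest with PBS to limit evaporation.
2. Spread four to six wells per condition across the plate, with DMSO matched at 0.1% or less. Include vehicle, wells without primary antibody, and a control that lowers counts, such as a CSF1R inhibitor for several days.
3. Fix by adding an equal volume of 8% PFA directly to the medium for 15 minutes, which retains loosely attached microglia. Wash gently three times, never letting wells dry.
4. Permeabilize and block for an hour in 5% goat serum with 0.2% Triton X-100. Add rabbit anti-Iba1 at 1:500 to 1:1000 overnight at 4°C.
5. Wash, then add far-red secondary at 1:500 with 1 µg/mL Hoechst for an hour. Far-red avoids much of the autofluorescence from cells and compounds. Wash again and seal with PBS in the wells.
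6. Image nine fixed positions per well with autofocus. Set exposures so the brightest wells don't saturate, and keep them constant.
7. Count nuclei surrounded by Iba1 signal, and check about ten fields by hand, including treated wells, where shape and clumping can fool the software. Report microglia per mm² alongside total nuclei to reveal general toxicity.

Fluorescent isolectin B4 at 5 µg/mL in calcium-containing buffer is a quicker, one-step stain, though it also labels endothelial cells. In mixed rat cultures it can miss ramified microglia while labeling round, activated ones brightly, so an activating compound could appear to raise cell numbers. Use it alone for totals only if it matches Iba1 in double-stained vehicle wells.

Use 20x if you want morphology too. Once the pilot works, repeat with at least three independent preparations, treating each as one biological replicate.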